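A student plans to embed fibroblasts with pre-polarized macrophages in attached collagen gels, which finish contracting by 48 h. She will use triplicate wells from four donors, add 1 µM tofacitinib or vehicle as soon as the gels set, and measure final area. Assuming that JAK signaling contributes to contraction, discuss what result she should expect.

The design samples one moment of intervention in a response that takes time to build. Since a system's susceptibility can shift as it develops, failure at that moment says little about other moments.

She may see inhibition, but could also see full contraction and wrongly exclude JAK. With monocytes in place of macrophages, tofacitinib added at 0 h leaves contraction intact, although addition at 24 h largely prevents it. TGF-β receptor inhibition shows the converse. The cause is unknown, so a similar miss with macrophages is only a suspicion.

She must test addition time, and cannot simply borrow 24 h, when her faster gels may already be shrinking. She should first scan untreated gels to find the onset, then stagger first doses across the lag in separate gels, including 0 h. Each dose should enter the existing medium, with matched vehicle. Before accepting a negative result, she should confirm phospho-STAT3 suppression in parallel gels.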